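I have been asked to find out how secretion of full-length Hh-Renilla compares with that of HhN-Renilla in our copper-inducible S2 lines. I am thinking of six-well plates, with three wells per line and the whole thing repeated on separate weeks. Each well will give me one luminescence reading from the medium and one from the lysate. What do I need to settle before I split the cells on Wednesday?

The medium comes first. If I reach for our ordinary bottle, the overexpressed full-length fusion will be short of the cholesterol it needs to cleave itself. Concentrate raises its cleavage and its secretion but does not raise HhN secretion, so leaving it out would lose me mature protein and shift the very comparison I am making.

On Wednesday I will make complete Schneider's with Gibco cholesterol concentrate at 1×, which is 200 µL of 250× stock in 50 mL. Both lines get this medium for five days. It is not established that the head start beats adding it at induction, but I have to expand the cells anyway.

On Monday evening I will change every well to fresh medium containing 1× cholesterol and 100 µM copper sulfate. One master mix will keep the dose identical and ensure that the supplement stays in during expression.

On Wednesday morning, at 36 hours, I will clear the media, lyse the cells and read both. After allowing for volumes, I get R = medium activity/lysate activity.

I cannot assume that all the precursor will be gone, and any that remains will glow in my denominator. So I will blot the full-length lysates, find the processed band near 56 kDa beneath the precursor, and work out f = processed/(processed + precursor). If plenty of precursor remains, I will try 0, 0.5×, 1× and 2×, then rerun both lines at the lowest dose where f levels off and the cells look healthy.

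In the write-up I will avoid calling HhN freely secreted, since it builds up in the endoplasmic reticulum and Golgi of S2 cells. For the full-length line, I will report plain R if precursor is essentially absent. Otherwise I will report R/f, taking the two forms to be equally luminescent.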